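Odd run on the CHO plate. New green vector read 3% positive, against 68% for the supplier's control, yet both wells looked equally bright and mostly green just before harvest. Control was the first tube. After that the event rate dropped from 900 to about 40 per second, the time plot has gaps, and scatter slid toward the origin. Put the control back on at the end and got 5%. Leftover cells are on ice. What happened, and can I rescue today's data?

The cytometer almost certainly developed a partial clog during or just after your first tube, and you have a good chance of rescuing the experiment by rerunning the leftovers now. The same control fell from 68% to 5%, so the 3% tells you nothing about your vector. A blockage explains the slow, interrupted flow and the loss of signal. Air in the flow cell or a poor tube seal can look similar.

Keep the cells on ice and in the dark while you fix it. Check that the sheath is full, the waste has room and the sheath filter has no trapped air. Run the instrument's unclog or backflush cycle, then its approved cleaner (commonly 10% bleach) for 5 to 10 minutes, followed by water for the same time. Prime to clear bubbles and run QC beads, looking for the usual peak positions and a steady time plot. If flow is still poor, check the tube and tank seals and call whoever looks after the instrument.

Meanwhile, resuspend the cells at about a million per mL in cold PBS with 2% serum and 2 mM EDTA. Pass them through a 35 to 40 µm strainer just before loading, since CHO clumps may have caused this, and add a viability dye such as DAPI or 7-AAD. GFP holds up well for several hours on ice.

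Run the control first at your original settings. If it returns to roughly 68% with normal scatter, run untransfected cells if you have them, your new vector, and then the control again to show that the instrument stayed stable. Aim for 10,000 live single cells each. Exclude the files collected during the fault, because regating won't repair them.

If the instrument can't be restored today, borrow another, or fix the cells in 2% methanol-free formaldehyde for 15 minutes, wash, and refrigerate them in the dark to run tomorrow. In that case, use a fixable viability dye before fixation instead.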